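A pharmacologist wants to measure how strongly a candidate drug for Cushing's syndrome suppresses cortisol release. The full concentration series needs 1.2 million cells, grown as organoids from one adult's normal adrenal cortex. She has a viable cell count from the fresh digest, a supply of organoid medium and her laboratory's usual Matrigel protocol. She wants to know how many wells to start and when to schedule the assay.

Each passage multiplies cell number by E, the cells recovered divided by the cells seeded. E therefore reflects both growth and loss. In Matrigel, these cells grow adherently and most are lost at passaging, so repeated splits erode the stock. Letting them self-assemble, matrix-free, on low-adhesion plates allows E to exceed one until about passage three.

Starting W suspension wells at 30,000 cells thus yields 30,000 × W × E1 × E2 × E3. She needs W = 40/(E1 × E2 × E3), rounded up. Because donor expansion is uncertain, she should seed extra, measure each E and assay by passage three.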